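An exercise physiologist would naturally assume that water drunk and not passed as urine has been retained. But concentrated milk drinks can be poorly absorbed, sending extra water out in stool. The calculation flatters the stronger drink because the overlooked loss differs between drinks.

Sludge tests likewise credit microbes with all the carbon that leaves solution. Some polymer carbon leaves without being consumed, probably as fragments sticking to sludge or glass, so oxygen uptake is better evidence of degradation. Both methods assign an unexplained balance to a single fate.

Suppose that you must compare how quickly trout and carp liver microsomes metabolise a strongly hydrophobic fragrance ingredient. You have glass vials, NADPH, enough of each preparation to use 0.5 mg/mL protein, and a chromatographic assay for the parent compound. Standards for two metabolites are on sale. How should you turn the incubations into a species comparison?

A parent assay records disappearance by every route, and side routes need not be equal in the samples compared.

| Role | Drinks | Sludge | Fish |
|---|---|---|---|
| Total | Intake minus urine | Carbon removed | Parent lost |
| Target | Retention | Biodegradation | Metabolism |
| Extra contributor | Stool | Probably sticking | Non-metabolic loss |

If one species supplied the control for both, the other would look too active if its background loss were greater, and too sluggish if smaller.

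With tamoxifen, that background can differ between microsome preparations by tens of percentage points, despite glass and equal protein. The cause is unknown, and in fish it is a suspicion to test. Because a borrowed control could create all the apparent turnover, it cannot justify a tentative ranking.

Incubate each species' microsomes with and without NADPH, sampling at zero and several early times. The cofactor-free vials should reveal whether backgrounds differ. Subtract within species, and if background or scatter rivals depletion, buy the standards and compare metabolite formation while it rises linearly.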